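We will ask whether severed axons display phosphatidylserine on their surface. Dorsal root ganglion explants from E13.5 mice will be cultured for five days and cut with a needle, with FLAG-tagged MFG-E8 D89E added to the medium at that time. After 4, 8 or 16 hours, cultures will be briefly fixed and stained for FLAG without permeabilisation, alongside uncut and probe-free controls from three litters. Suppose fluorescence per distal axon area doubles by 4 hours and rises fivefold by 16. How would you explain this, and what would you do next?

MFG-E8 binds phosphatidylserine, and the D89E substitution disables its integrin-binding motif while preserving lipid binding. Because the probe is applied to living cultures and detected without permeabilisation, it should report phosphatidylserine accessible from the medium. Probe-free cultures account for antibody background, while uncut cultures at matching times account for gradual probe accumulation and any effect of fixation.

The main question is whether the probe could enter broken axons and label the inner leaflet. This may contribute at 16 hours, when severed embryonic axons are usually extensively fragmented, so the fivefold figure should not be treated as a pure measure of externalisation. It is a poor explanation for the doubling at 4 hours. Cut ends generally reseal well before then, most distal shafts should still be continuous, and a protein of this size does not cross intact membrane. Entry at the wound would also give staining concentrated near the cut.

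The next step is to follow labelling live with a membrane-impermeant dye, establishing how long exposure precedes rupture along each axon. Then test whether NAD+ supplementation, WldS expression or Sarm1 deletion delays it, which would link exposure to the Wallerian degeneration pathway.

The best explanation is that severed axons lose membrane lipid asymmetry and display phosphatidylserine on their surface, beginning within about 4 hours, with labelling increasing as they degenerate.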